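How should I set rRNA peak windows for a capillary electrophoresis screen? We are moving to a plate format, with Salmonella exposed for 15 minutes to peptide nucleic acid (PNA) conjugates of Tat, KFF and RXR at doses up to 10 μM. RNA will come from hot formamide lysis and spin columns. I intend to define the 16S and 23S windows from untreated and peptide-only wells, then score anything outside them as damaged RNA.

Test the extraction before trusting those windows, or you may score a preparation artifact as damage. The combination of Tat-PNA and hot formamide can move both large rRNAs well away from their usual apparent sizes, and spin columns do not cure it. Your reference wells offer no warning, because unconjugated Tat is not known to do this. Normal KFF-PNA and RXR-PNA traces would not clear Tat-PNA either.

Set up top-dose cultures for each actual conjugate, both targeting and scrambled, plus an untreated culture. Stabilize with RNAprotect Bacteria and collect two pellets from each. Put one through formamide. Resuspend its partner in TE, pH 8.0, with 0.5 mg/mL lysozyme, leave it 5 minutes at room temperature, and mix in 3.5 volumes of RLT. Purify both on miRNeasy columns at 60% ethanol, then overlay the traces.

Displacement that also occurs with scrambled PNA and disappears with lysozyme points to the prep. Run the screen with lysozyme once its peaks match the untreated ones. The effect is known from urea gels at 10 μM Tat-PNA, so measure its size and direction on your instrument.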